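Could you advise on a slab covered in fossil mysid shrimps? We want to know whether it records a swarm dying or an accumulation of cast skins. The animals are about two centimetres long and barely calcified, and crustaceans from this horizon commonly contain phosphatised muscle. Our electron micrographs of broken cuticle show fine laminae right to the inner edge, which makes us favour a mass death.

Those laminae do not make death the likelier explanation. The expectation that moults lose them was borrowed from lobsters, and it can fail in thin-shelled prawns, whose moults may look just like carcasses in section. Assume nothing better for mysids until you have checked.

The useful question is whether the bodies contain flesh. First verify that muscle routinely survives at this horizon in animals as small as yours. Then inspect every individual in ordinary light and at 365 nm. Because both shell and muscle luminesce, test seemingly hollow individuals with emission spectra, using a 410 nm long-pass filter and several spots of roughly one square millimetre. Scale each spectrum to its peak and compare it with local muscle and cuticle.

Count individuals with muscle as dead, and well-exposed ones lacking the expected muscle as moults. Leave the remainder unassigned. Selective carapace loss strengthens a moult assignment in prawns covered quickly in quiet water, but check how living mysids shed before borrowing that clue. Only the muscle-bearing individuals can support your mass death.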